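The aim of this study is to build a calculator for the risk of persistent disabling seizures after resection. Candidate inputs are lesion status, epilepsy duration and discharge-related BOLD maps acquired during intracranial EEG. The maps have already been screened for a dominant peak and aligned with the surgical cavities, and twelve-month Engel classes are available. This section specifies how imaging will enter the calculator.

We will code a map as adverse only if no significant cluster was resected. Maps with the dominant peak removed will form the reference. Those with only a weaker cluster removed, or the main cluster partly removed and its peak spared, will receive separate indeterminate codes and generate no imaging prediction.

A single "peak spared" variable would dilute the warning, since resecting a weaker cluster often accompanies good outcome.

Because existing reports are few and conflicting, we will check this choice by comparing negative predictive values under separate and pooled coding.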